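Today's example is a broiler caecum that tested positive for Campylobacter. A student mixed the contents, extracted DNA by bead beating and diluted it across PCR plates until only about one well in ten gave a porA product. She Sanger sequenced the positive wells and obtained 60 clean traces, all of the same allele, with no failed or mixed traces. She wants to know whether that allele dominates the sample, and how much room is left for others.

The usual approach is to treat the 60 matches as random draws and calculate a binomial upper limit, and its weakness is that the draws may not represent the sample. That matters when they are colonies. Campylobacter types growing on one plate need not be equally likely to end up as discrete picks, so dozens of matching colonies can all come from a minority type. With colony data, you would need deep sequencing of the sample and of a whole-plate sweep before claiming dominance.

But look at what she sampled. Her sequences came from DNA molecules, extracted straight from the contents and distributed among wells by dilution. Nothing had to grow, and nobody chose a colony. Picking bias has no way in, so we can do the ordinary calculation.

First, confirm that the extraction blank and the no-template wells were negative.

Second, check the dilution. With a tenth of the wells positive, about 95% of the positives should have started from one molecule, so it is reasonable to count each as one draw.

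Third, write down the chance of her result. If other alleles together have frequency p, all 60 draws miss them with probability (1 − p)^60.

Fourth, set that probability to 0.05 and solve. You get p = 1 − 0.05^(1/60), or about 0.049.

Finally, report that this allele dominates, and that other alleles together make up less than about 5% of the amplifiable porA copies, with 95% confidence. If she wanted a limit of 1%, she would need about 300 matching wells.

Keep the wording tied to what she measured. The primers must match an allele to detect it, DNA does not prove viability, and several strains can share one allele. Within those ordinary limits, her question is answered, and she has no need for a plate sweep.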